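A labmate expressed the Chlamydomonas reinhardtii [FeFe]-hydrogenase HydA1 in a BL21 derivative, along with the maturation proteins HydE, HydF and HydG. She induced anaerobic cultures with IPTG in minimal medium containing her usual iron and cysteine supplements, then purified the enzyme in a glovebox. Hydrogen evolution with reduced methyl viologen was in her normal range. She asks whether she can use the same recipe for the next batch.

Keep the recipe, and go on excluding oxygen from induction through assay, since oxygen readily destroys this enzyme's active site.

A hydrogenase made in BL21 in minimal medium can raise a question about nickel, which these hosts import poorly. That matters for [NiFe] enzymes, where HypA and HypB insert the metal. Cupriavidus necator soluble hydrogenase in M9 autoinduction generally needs only 1 µM, whereas its IPTG-induced regulatory hydrogenase can benefit from 100 µM. Results vary between labs without a known explanation, so anyone making those enzymes should check doses from 1 to at least 100 µM in their own strain.

HydA1, however, is an [FeFe] enzyme. Its active site contains no nickel, and HydE, HydF and HydG need none to assemble it. A nickel series would have nothing to optimize here.

She should supply iron and cysteine as before, purify anaerobically, and run her usual assay with an enzyme-free blank. Dividing µmol H2 per minute by mg enzyme gives the specific activity to check against earlier batches. Her plan is sound.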